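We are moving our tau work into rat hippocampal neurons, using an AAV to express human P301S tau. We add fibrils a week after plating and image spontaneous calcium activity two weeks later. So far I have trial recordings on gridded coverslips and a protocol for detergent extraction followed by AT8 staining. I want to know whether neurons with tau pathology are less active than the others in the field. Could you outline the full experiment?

First establish what a negative cell means in your cultures. In seeded P301S transgenic neurons, extraction can conceal widespread diffuse and punctate AT8 staining, so neighbours may also be affected. If half were equally impaired, your measured difference would halve. With AAV, however, unextracted AT8 may be high even without seeds. The staining evidence is limited and labs report mixed effects on activity, so test both.

1. Pilot seeded and unseeded transduced cultures. Fix in 4% paraformaldehyde without detergent, then permeabilise and stain for AT8 and MAP2. Check that enough negative neurons remain. If few do because of seeding, reduce the dose or incubation.
2. Record from four conditions: mutant-tau and wild-type neurons, each with and without seeds.
3. Let the pilot choose the stain. If AT8 separated the cultures, process recorded coverslips identically and extract sister coverslips to confirm insoluble aggregates. If it was high regardless, classify cells blind as inclusion-bearing or inclusion-negative using MC1, pFTAA or extraction, and skip steps 5 and 6.
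4. Image somata and neurites at one exposure for faint signal and a lower one for inclusions, holding both constant across conditions.
5. Derive thresholds for somatic intensity, neuritic intensity and puncta density from identically processed, unseeded transduced neurons. Their 95th to 99th percentiles are sensible but unvalidated starting points.
6. Without seeing the activity data, score cells as inclusion-bearing, early-pathology (diffuse or punctate signal above baseline, without inclusions) or apparently unaffected (baseline throughout the soma and traceable processes).
7. Compare classes within coverslips. If AT8 passed the pilot, also relate activity to continuous AT8 burden.

Whichever stain you use, vary the thresholds and compare negative neighbours with unseeded transduced neurons. A deficit in the neighbours could mean undetected pathology or network effects. If negative cells stay scarce, use unseeded cultures as the reference, accepting that this cannot establish cell autonomy.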